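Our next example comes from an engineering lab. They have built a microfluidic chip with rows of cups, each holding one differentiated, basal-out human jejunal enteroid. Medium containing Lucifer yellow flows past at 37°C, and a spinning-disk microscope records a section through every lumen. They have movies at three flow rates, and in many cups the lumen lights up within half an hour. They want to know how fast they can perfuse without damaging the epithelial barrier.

Load the lumens first, and then ask which flow rates let them keep their dye. On a chip, just as in a dish, these cells point their apical pumps inward. They can concentrate Lucifer yellow behind healthy junctions, probably using BCRP, so counting glowing lumens could condemn a harmless flow rate.

Confirm polarity by actin staining. Gently supply 100 µM dye at 37°C until the signal plateaus, trying 30 minutes first. Then apply each test flow for 90 minutes with calcium present, following about 40 enteroids. Divide lumen by neighboring channel intensity to get R. Retention is R(t)/R(0), counted from the end of loading.

Now perfuse EDTA in excess of the divalent cations for 30 minutes. An intact enteroid will have loaded and held steady, and will now fade toward the channel's brightness. Take your cutoff from untreated and EDTA controls. One that never loaded remains ambiguous. Also run dye-free medium past some loaded enteroids, because pumping can hide small leaks.

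Labs disagree about this accumulation, so verify it in your own line first.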